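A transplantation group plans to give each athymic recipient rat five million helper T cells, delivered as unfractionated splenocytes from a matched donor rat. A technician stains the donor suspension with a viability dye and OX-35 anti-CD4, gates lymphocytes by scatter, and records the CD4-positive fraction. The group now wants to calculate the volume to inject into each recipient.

**Question 1. Can the recorded fraction set the dose?**

No. It includes B cells, because most marginal zone B cells are CD4-positive in rats, unlike in mice. Nearly half are about as bright as helper T cells, so tightening the gate cannot separate them. Recipients would get fewer T cells than intended.

**Question 2. How should the volume be calculated?**

Restain with CD3 or TCRαβ alongside CD4. Multiply the live-cell concentration by the fraction of all live cells positive for both markers, then divide five million by that result. Add CD45RA and HIS57 to see how many of the other CD4-positive events are CD45RA-positive, HIS57-bright marginal zone cells.

**Question 3. Would CD4-depleted splenocytes make a control lacking only helper T cells?**

They would not. Besides removing CD4-bearing myeloid cells, depletion could take half or more of the marginal zone B cells while sparing follicular cells. Sort out only cells positive for both CD4 and TCRαβ. Since the loss is inferred from staining, verify each B-cell subset's recovery as output count divided by input count.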